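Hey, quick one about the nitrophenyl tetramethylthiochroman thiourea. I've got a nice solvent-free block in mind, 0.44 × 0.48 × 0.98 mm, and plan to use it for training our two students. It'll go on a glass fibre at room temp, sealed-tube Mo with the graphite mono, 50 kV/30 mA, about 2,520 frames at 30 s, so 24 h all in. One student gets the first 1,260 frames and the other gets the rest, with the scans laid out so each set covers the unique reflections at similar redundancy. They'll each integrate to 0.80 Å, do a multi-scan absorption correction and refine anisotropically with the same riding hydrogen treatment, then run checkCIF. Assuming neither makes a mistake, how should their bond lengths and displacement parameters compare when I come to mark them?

They should get the same structure within experimental error, since they have the same crystal, equivalent coverage and the same refinement recipe. As a rough guide, expect bond length uncertainties of 0.002–0.005 Å between non-hydrogen atoms, with most differences under 0.01 Å, and equivalent isotropic displacement parameters agreeing to within several percent.

What could undo that is decay in the beam, because the second student gets a crystal that has already had 12 hours of exposure. Damage would weaken their high-angle reflections and inflate their displacement parameters. But a sealed Mo tube with a graphite monochromator delivers a low dose rate, and a light-atom crystal absorbs little of it. Ordinary organic crystals routinely tolerate days of this at room temperature, and yours has no solvent to lose. Any slight overall intensity drift would be taken up in scaling. The 0.98 mm length may extend beyond the beam, but the multi-scan correction also largely handles the changing illuminated volume for both students.

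So expect agreement, with no built-in disadvantage for whoever gets the second half. When marking, compare each difference with the combined uncertainty, √(σ₁² + σ₂²). Most should fall within twice that, with an occasional one near three times. Both students will probably find larger ellipsoids on the nitro oxygens and methyl carbons, and their R factors and checkCIF alerts should be similar without being identical. You can mark both to the same standard.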